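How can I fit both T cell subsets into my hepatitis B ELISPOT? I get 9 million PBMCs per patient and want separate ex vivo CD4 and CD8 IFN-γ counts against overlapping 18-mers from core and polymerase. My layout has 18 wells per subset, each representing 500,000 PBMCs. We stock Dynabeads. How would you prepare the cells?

Most people deplete two half-samples and discard the beads, which would fill only half your wells. Use anti-CD8 beads on the lot, and resuspend the bound and unbound fractions in 1.8 ml each, plating 100 µl per well. CD8 cells on beads need no extra presenting cells and perform about like CD4-depleted PBMCs. Give them 3.3 µg/ml per peptide, but give the unbound CD4 fraction 0.33 µg/ml. Capturing CD4 cells or using the CD8 dose may each lower their counts roughly threefold. Evidence is limited, so pilot this in known responders.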